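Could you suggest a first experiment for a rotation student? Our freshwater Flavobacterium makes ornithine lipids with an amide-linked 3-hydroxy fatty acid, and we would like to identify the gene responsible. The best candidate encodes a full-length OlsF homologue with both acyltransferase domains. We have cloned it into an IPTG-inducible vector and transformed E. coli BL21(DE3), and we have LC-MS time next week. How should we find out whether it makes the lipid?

Express it in E. coli and analyse the cellular lipids.

That screen can miss adenylating enzymes such as GH3-like proteins, possibly because they need free fatty acid, which is scarce in cells. Those candidates should first be tested in lysate with ATP, Mg²⁺, amino acid and detergent-dispersed fatty acids, both plain and hydroxylated. Your candidate, however, is an OlsF homologue. OlsF uses acyl-ACP, which growing E. coli supplies through fatty acid synthesis, so living cells are a suitable test.

1. Grow three independent cultures each of the expression strain and an empty-vector strain under identical conditions.
2. Induce in mid-exponential phase. A reasonable starting point is 0.1 mM IPTG followed by four hours at 30°C. Save a sample to check expression by SDS-PAGE.
3. Harvest equal amounts of cells and perform a Bligh–Dyer extraction. Extract the Flavobacterium alongside them as a positive control, and include a solvent blank.
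4. Dry the organic phases, redissolve them in your injection solvent and collect LC-MS data with fragmentation.
5. Search for diacylated ornithine lipids. Calculate each neutral mass as ornithine plus the hydroxy acid plus the second fatty acid, minus 36.021 for two waters. Use chains typical of E. coli, since these may differ from those in your isolate. Look for the monoacylated intermediate too.
6. Check candidate peaks for the ornithine fragment at m/z 115.087 in positive mode, and require them to be present in the expression cultures and absent from the empty-vector cultures.

OlsF performs both acylations, so you should not need a partner gene. If nothing appears, check protein solubility and try a cooler induction. If the lipid does appear, deleting the gene in your isolate, where feasible, will test whether it is responsible there as well.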